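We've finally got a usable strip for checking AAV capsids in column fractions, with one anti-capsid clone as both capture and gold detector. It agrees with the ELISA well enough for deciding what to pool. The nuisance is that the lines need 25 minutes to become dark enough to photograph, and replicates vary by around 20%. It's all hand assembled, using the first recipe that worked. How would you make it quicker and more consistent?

I'd start with conjugate release and the amount of gold per strip. Slow, uneven release would explain both problems, and with one clone on both sides, excess conjugate can cover the capsid epitopes needed for capture, even though they are repeated and the conjugate is washed.

First, run a mid-range sample on five normal strips and five with the same dose of conjugate added as liquid, photographing every five minutes. If liquid is faster and tighter, start with the pad. If both are slow, go to steps 2 to 4.

1. Pretreat glass fibre pads with 0.5% BSA and 0.1% Tween 20, then apply conjugate in 5% sucrose and 2% trehalose. Pipette a fixed volume onto each cut pad, dry for two hours at 37°C and store with desiccant.
2. Titrate antibody loading and gold dose together. Some same-clone strips improve with less and others with more, so check both directions. Cross 0.5, 1, 1.5 and 2 times the minimum loading that survives a salt challenge with OD 0.5 to 8 at a fixed volume, extending this if needed to bracket your recipe. Run a weak fraction and a blank in duplicate, and keep the stable condition with the darkest line and a clean blank. Also run sample first, followed by conjugate and a chase. A much darker line suggests epitope masking, and that sequence may be worth keeping.
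3. Raise the capture antibody to 1.5 to 2 mg/mL at 1 µL/cm if it is lower now. Borrow a dispenser if you stripe by hand, since uneven lines could account for much of the scatter.
4. If the background is still pink at 15 minutes, try a membrane rated around 90 to 120 seconds per 4 cm and a thicker wick. If it clears early, keep your membrane, because faster flow costs signal.
5. Assemble whole cards in a simple jig with 2 mm overlaps, roll them with even pressure, cut with a guillotine and discard the ends.
6. Dilute fractions at least fivefold in buffered running solution to even out salt and pH. Check peak fractions at a further tenfold dilution, as overloading can make them look weak.

Photograph at a fixed time with locked exposure, and include a reference capsid sample each run. A read at 10 to 15 minutes with 10 to 15% variation is a reasonable target. If the pads remain troublesome, liquid conjugate in microplate wells with dipsticks is perfectly good for an in-house test.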